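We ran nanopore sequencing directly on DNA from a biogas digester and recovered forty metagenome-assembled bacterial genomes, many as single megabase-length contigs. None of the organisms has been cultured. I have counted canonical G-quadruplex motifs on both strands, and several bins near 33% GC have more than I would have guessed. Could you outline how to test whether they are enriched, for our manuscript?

The customary test shuffles each contig, but on contigs this long it dilutes any G-rich patches, predicts too few motifs and can manufacture a large excess. That holds for metagenomic bins just as for isolates.

Cut each contig into 1-kb blocks, shuffle each with dinucleotides preserved, and reconnect them in their original order. Recount both strands in 1,000 such replicates, taking p = (1 + replicates with your count or more)/1,001. Base the manuscript's claims on this, showing whole-contig and 200-bp results alongside. An excess that disappears is shared with the surrounding DNA, though the motifs could still have functions.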